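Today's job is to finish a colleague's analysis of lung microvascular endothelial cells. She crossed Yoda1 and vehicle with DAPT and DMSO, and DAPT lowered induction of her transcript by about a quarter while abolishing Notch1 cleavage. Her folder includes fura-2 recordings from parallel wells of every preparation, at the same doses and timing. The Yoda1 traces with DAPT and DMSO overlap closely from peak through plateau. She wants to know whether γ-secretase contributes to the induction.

Data like these arise when Yoda1 opens Piezo1, cations enter, and ADAM10 and then γ-secretase cut Notch1, freeing it to drive transcription. Calcium can also induce genes by other routes. Trouble comes when DAPT reduces the calcium entry itself, as it can by roughly 30% under some conditions. A modest transcript loss could then reflect nothing more than a weaker stimulus.

Her recordings settle that point here. They match the expression experiment in cells, doses and timing, and they include the sustained phase. The DAPT wells received the same calcium signal, so I can read the inhibitor comparison in the usual way.

I will put every group on the scale of the shared vehicle control, subtract each unstimulated value from its Yoda1 partner, and calculate 1 − (rise with DAPT / rise with DMSO) for each preparation. If the confidence interval excludes zero, I will report that the result supports a partial γ-secretase contribution, showing the blot and traces alongside. That answers her question, although it does not single out Notch1 among the enzyme's substrates.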